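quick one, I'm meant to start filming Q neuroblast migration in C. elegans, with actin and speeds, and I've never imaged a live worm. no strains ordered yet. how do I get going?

Start by ordering strains and borrowing a neighbouring worm lab's plates and an hour of their time. Get N2, OP50 bacteria and a Q cell reporter from the Caenorhabditis Genetics Center. You want the egl-17 promoter driving membrane and histone markers for tracking, plus an actin probe such as GFP-tagged moesin actin-binding domain. Guangshuo Ou's lab has published such lines and live imaging protocols, so ask them for anything the CGC lacks. Prefer integrated lines, since arrays vary between animals.

Grow worms at 20°C and practise mounting N2 while you wait. Q cells migrate in the first larval stage, so timing matters most. Wash adults and larvae off a plate, leaving the eggs, then collect new hatchlings every 30 to 60 minutes and keep them on food. The Q cells polarise and move during roughly the first four hours, then divide, and their descendants migrate over the next several. QR's lineage moves anteriorly on the right side, and QL's posteriorly on the left. I'd begin with QR.ap, which travels a long way, at around six to eight hours.

Mount 10 to 20 larvae in 1 to 2 µl of M9 with about 1 mM levamisole on a 3 to 5% agarose pad, lower a coverslip gently and seal against drying. If the drug affects migration, try 0.1 µm polystyrene beads on a 10% pad.

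Use a spinning disc with a 60x or 100x objective at about 20°C, choosing worms with the cell facing the coverslip. Start with low laser power and around ten slices 0.5 to 1 µm apart, every minute for one to two hours. For actin dynamics, take separate short movies every 5 to 10 seconds.

Track nuclei in Fiji with TrackMate, subtracting the movement of a stationary landmark, and aim for 10 to 15 animals over three days. Before trusting the speeds, check that filmed cells get as far as those in unmounted siblings, and that the actin line matches one without the probe.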